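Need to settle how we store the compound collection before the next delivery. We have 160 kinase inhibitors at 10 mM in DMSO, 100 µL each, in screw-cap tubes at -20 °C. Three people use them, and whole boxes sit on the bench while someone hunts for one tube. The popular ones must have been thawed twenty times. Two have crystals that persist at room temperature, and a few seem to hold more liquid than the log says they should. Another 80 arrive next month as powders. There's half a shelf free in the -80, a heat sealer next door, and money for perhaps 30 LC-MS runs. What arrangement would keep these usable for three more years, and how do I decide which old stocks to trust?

I'd keep masters at -80 °C and single-use aliquots at -20 °C, because the extra volume and crystals suggest your DMSO is absorbing water.

- Dissolve new compounds at 10 mM in anhydrous DMSO, keeping spare powder desiccated.
- Split masters between two heat-sealed polypropylene plates. Make 5 µL working aliquots in individual tubes, mapped so nobody hunts, and warm them before opening.
- Replace the two crystallised stocks and any swollen ones, since their concentrations are unreliable.
- Spend about 18 LC-MS runs on heavily used or critical stocks and six on random others, reserving six. Accept the correct mass and at least 90 to 95% purity. Checking concentration requires a standard.

If the random six pass, keep the remainder provisionally. Otherwise, test more, and always confirm key hits from fresh powder.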